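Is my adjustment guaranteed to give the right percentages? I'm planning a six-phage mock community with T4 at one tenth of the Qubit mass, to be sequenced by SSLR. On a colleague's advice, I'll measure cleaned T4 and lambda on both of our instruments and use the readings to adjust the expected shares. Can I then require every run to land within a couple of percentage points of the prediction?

No. Your plan is sensible, but that tolerance is too tight for a correction that may be wrong by a factor of two.

You can rely on the general pattern. With single-stranded ligation, heavily modified T4 DNA comes out well above its Qubit share, so your tenth should become roughly 20 to 35% of the reads. Ordinary genomes hold their proportions among themselves. SSLR is also the right choice, since T4 barely survives multiple displacement amplification.

The exact percentage is less secure. After RNase treatment and cleanup, take k as T4's NanoDrop-to-Qubit ratio divided by lambda's. Your forecast is then k/(k + 9), or 25% if k is 3. This assumes that the instrument gap carries straight through to reads. Qubit under-reading is the probable link, but it remains unproven. Pooling by NanoDrop offers no guarantee either, because at equal NanoDrop input T4 gets about half the share of its less modified mutant T4-c.

Go ahead, give T4 a broad window, and apply your strict limits to the ratios among the other five phages.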